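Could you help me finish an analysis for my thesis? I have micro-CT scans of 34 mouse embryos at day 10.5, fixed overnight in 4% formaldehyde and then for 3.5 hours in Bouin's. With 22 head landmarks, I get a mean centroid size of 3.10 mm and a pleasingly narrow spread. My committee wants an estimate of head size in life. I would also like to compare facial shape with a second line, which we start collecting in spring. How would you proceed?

Most people would first add 10–20% for shrinkage, giving about 3.4–3.7 mm. That probably falls well short, because your schedule can leave heads 26–27% smaller in linear size. A loss shared by all the embryos leaves the spread narrow.

**Correct the size first.** Divide by the fraction remaining: 3.10 / 0.735 ≈ 4.2 mm. Put all three numbers in the thesis. Multiplying by 1.265 gives only 3.9 mm, because it applies the percentage to the shrunken head. No cube root is involved, as centroid size scales with length.

**State the limits.** Your stage and schedule suit this factor, but the evidence is slim and other labs' findings are inconsistent. It derives from flat images, so you are assuming that all three axes contract alike.

**Test it in spring,** letting freshly dissected embryos stand for the living state.

1. Share every litter between your current protocol and any alternatives, recording tail somite counts.
2. Take submerged photographs of each embryo in a matching position at dissection, once fixed and once scanned.
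3. Digitize the same landmarks each time. Mean centroid size at each point, divided by the fresh mean, gives your own retained fraction.
4. Superimpose the configurations, remove somite stage by regression, and find each embryo's Procrustes distance from its fresh self.
5. Set up and measure about ten embryos again on different days. Believe only changes larger than that error, and watch for fixed embryos lying differently.

**Treat shape separately.** Division cannot undo the distortion Bouin's causes. Formaldehyde–glutaraldehyde loses just 2–8% or so in size, but with 1% glutaraldehyde, heads can distort badly in air during scanning, possibly by sagging. Try overnight 4% formaldehyde with 5% glutaraldehyde, then an hour in iodinated contrast agent. If you switch, collect both lines that way, or a fixative difference could pass for a genetic one.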